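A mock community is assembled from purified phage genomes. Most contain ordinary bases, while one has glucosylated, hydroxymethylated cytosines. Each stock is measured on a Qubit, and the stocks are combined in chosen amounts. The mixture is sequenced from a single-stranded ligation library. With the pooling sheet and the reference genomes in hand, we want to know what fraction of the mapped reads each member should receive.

The usual prediction equates read share with Qubit mass share, then marks the modified genome down for library losses. This probably gets the direction wrong, because Qubit appears to register only about a third of such DNA.

Let m be the mass according to the dye. The mass actually pipetted is k × m, with k near 3 for T4-like modification and 1 for ordinary DNA. Single-stranded ligation recovers both fairly well, and severe loss belongs instead to multiple displacement amplification. Reads therefore roughly follow actual mass:

Read share = k × m / Σ(k × m).

For one modified member at nominal fraction f, this reduces to 3f / (1 + 2f), so one eighth becomes 30%. Expect a minority member to reach roughly two to three and a half times its nominal share, while the others shrink proportionally.

To estimate k, divide the clean stock's absorbance-to-Qubit concentration ratio by that of your unmodified stocks. This is worth doing, since the default rests mainly on one phage. A remaining library penalty may leave the prediction somewhat high.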